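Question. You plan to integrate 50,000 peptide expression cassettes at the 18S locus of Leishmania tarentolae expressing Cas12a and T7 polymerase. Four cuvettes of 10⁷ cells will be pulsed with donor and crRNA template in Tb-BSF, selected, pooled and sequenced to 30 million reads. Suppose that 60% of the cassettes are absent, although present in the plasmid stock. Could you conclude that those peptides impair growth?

Model answer. Shallow sequencing is an unlikely explanation, with 600 reads available per cassette. However, the inference assumes that every member of a collection entered the experiment. Whenever entry is rare, some members miss it by chance, and later look just like members that were eliminated.

Here entry means integration. If L. tarentolae resembles L. mexicana, Tb-BSF will give one transfectant per 1,400–2,000 cells, or roughly 25,000 altogether. That alone would leave about 60% of cassettes absent, and harmless peptides would be called harmful.

In L. mexicana, combining Cas12a cutting with the Lonza Basic Parasite Nucleofector kit gives one per 70–100 cells, about 20-fold better on the same instrument and program. The reason is unknown, so the gain needs checking in this species. Pilot one kit cuvette with 10⁸ cells and 10 µg each of donor and crRNA template in 120 µL, using X-001 on a Nucleofector 2b. Measure efficiency by limiting dilution before appreciable growth. If it reaches 1%, rebuild the pool with five such cuvettes for 100-fold coverage.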